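# Comparing subtle blood-brain barrier leakage between regions

## Leakage slopes often track plasma volume

In dynamic contrast-enhanced MRI of older brains, regions that look leakier often also hold more plasma. In a general elderly population scanned at 3 T, the Patlak slope (PS) and intercept (fractional plasma volume, vp) rise together from normal-appearing white matter through lesion rims to white matter lesions, and also towards the ventricles. With vp as a covariate, regional PS differences become weak or lose significance. Comparing slopes alone cannot show which region has leakier vessels.

Results differ between labs, so check each direction in your data. In patients with small vessel disease, lesion vp can be lower than in normal-appearing white matter, and both PS and vp can dip in rims. The rising pattern isn't established for younger people or other protocols.

## Why adjusting for vp does not isolate permeability

When leakage is slow relative to blood flow, PS approximates permeability multiplied by vessel surface per tissue volume. More surface gives a steeper slope at the same permeability, as in deep grey matter. This is a possible reason that PS tracks vp, although both come from one fit, so shared error could also couple them.

However, vp measures volume, and wider vessels hold more plasma per unit surface, so higher lesion vp need not mean more surface. Lesions can have fewer, wider vessels, with less surface and higher estimated permeability. Adjustment could credit a real permeability increase to vp and hide it.

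A difference that vanishes after adjustment therefore does not rule out leakier vessels, and one that survives does not prove them. Estimating permeability itself requires a separate estimate of surface, for example from vessel architecture imaging.

## Compare the contrast with and without vp

Estimate the PS difference between lesions and normal-appearing white matter with and without regional vp as a covariate. Use the same repeated-measures model for both, because dropping the pairing within participants can itself remove significance. A material shift in the size of the difference means that your conclusion depends on the adjustment.

## What to report about leakage

If your question is only how much contrast agent leaks per volume of tissue, the unadjusted slope is fine. If it concerns the barrier itself, a workable default is to report regional vp alongside both the adjusted and unadjusted PS contrasts. Compare lesions with normal-appearing white matter at a similar depth between cortex and ventricles. Describe a higher slope as more leakage per tissue volume, and call neither contrast a permeability difference without a separate estimate of vessel surface.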